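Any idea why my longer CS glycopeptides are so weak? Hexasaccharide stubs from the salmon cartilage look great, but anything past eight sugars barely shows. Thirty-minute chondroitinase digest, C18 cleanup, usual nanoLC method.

My best bet is that the digest has already removed most of the longer chains. Chondroitinase ABC trims down to the linker hexasaccharide, and 30 minutes can be plenty, so strong hexasaccharides with little else is the expected result.

1. To keep longer stubs, slow the digestion. Try one tenth and one hundredth of your enzyme amount, sampling at 2, 5, 15 and 30 minutes, and stop each aliquot promptly with brief heating at 95 °C. Do this before acidifying, because hot acid removes sulfate. Testicular hyaluronidase is an alternative that leaves longer stubs, but their saturated ends add 18.011 Da.

2. The longer forms may be washing off the C18, especially on short peptides, since extra sulfated sugars reduce retention. Load and wash without organic solvent, keep the washes small, and start the gradient at 1 to 2% acetonitrile. The trap column can lose them too, so try direct injection. If they still escape, desalt on graphitized carbon or by size exclusion.

3. They may be present but hard to detect. Longer stubs ionize poorly in positive mode and spread their signal across sulfation states and adducts. Scan to m/z 2000, soften the source conditions, and look manually in MS1 for additions of 379.111 Da per disaccharide, or 459.068 Da with a sulfate. Check that your search includes those masses.

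The quickest way to separate these is to use the hexasaccharide as a reporter. Save the C18 flow-through and wash from a mild digest, exchange them into digestion buffer, digest fully and run as usual. Hexasaccharide glycopeptides appearing there mean cleanup losses. Also redigest half of the eluate. A large rise in hexasaccharide signal means longer forms were present but undetected, while little change in either fraction means trimming was already complete.

If they are present but stay weak, move to negative mode with HILIC or a volatile ion-pairing reagent, ideally on a separate LC because those reagents linger.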